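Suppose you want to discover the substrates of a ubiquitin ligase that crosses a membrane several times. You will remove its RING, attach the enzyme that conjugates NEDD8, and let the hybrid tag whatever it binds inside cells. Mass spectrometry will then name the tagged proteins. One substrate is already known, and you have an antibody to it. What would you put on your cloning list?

Notice that this hybrid still carries the whole membrane region. For AMFR, such a fusion is expressed but tags poorly, whereas short cytosolic pieces containing its CUE domain tag even a membrane-anchored substrate. We don't know why, or whether other ligases rank the same way. So put short, RING-free cytosolic fusions on your list beside the long one. Express them in parallel, and blot before doing any mass spectrometry. Does total labeling exceed that with the unfused ligase? Is your known substrate modified? Screen the constructs that earn two yeses, and redesign if none does.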